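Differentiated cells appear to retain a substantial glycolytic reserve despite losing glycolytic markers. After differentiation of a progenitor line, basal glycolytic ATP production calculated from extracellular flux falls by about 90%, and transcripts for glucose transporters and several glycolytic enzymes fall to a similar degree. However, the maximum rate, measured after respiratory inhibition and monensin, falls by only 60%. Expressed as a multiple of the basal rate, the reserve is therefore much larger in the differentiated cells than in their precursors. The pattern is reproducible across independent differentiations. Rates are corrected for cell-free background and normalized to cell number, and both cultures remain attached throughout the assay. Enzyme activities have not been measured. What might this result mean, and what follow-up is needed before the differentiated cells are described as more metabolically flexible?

The likeliest explanation is that differentiation lowers the use of glycolysis more than its capacity, because respiration supplies more ATP or total demand falls. Glycolytic enzymes are often present in excess and can outlast their transcripts, so substantial capacity could remain. However, part of that maximum may not be glycolysis. After respiratory inhibition and monensin, even cells without sugar can show an apparent capacity that survives cell-free and CO₂ corrections. Such a floor would matter more in your differentiated cells.

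The larger multiple mainly reflects a smaller denominator. If progenitors had basal and maximum rates of 100 and 200, differentiated cells would have rates of 10 and 80. The ratio rises from two to eight while the absolute reserve falls from 100 to 70. Report absolute rates and reserves first, especially as a basal rate near background makes ratios unstable.

The quickest follow-up is to calculate oxidative and total ATP production from the existing traces, which distinguishes a switch in supply from reduced demand. Check the respiratory CO₂ correction, and normalize to protein too, since cell size may change. Next, measure the floor in both states using identically treated cells given only glutamine, and see whether the reserve survives subtracting it from the maxima alone. This is only a sensitivity test, since the floor may differ with glucose present. Then confirm the rates by lactate release and titrate monensin in both states, because an underestimated progenitor maximum would understate the decline. Transporter immunoblots and hexokinase, phosphofructokinase and lactate dehydrogenase activities, including a later time point, would show whether the machinery persists or is slowly disappearing.

Greater flexibility would require differentiated cells to maintain ATP, function and viability better than progenitors during sustained respiratory inhibition or fuel withdrawal. Until then, describe them as retaining about 40% of the progenitors' apparent glycolytic capacity.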